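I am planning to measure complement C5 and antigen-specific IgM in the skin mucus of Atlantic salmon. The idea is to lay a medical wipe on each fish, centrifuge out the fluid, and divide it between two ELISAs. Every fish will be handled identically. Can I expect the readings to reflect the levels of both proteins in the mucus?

Expect the IgM to come through without detectable loss and the C5 to read low. Identical handling won't prevent that, because the wipe itself lowers the C5 signal, probably by retaining protein, although interference with the assay is also possible. Switching everything to gauze just moves the problem, as it shows no clear C5 loss but lowers IgM. Cotton lowers both.

What matters most is choosing a material for each protein against mucus that has touched no absorbent. I would begin with Kimberly-Clark medical wipes for IgM and Norgesplaster gauze for C5, in 2.5 × 7 cm pieces. Those pairings should show no clear drop in a tube, though recovery may not be complete and other brands may behave differently.

To check yours, scrape several mucus samples covering low and high levels. From each, pipette 300 µL per candidate material and another 300 µL for a control. Put these in 0.45 µm centrifugal filter tubes containing the relevant material, with no absorbent in the control tube, and spin for 10 minutes at 13,000 × g and 4°C. Run both ELISAs with a standard or reference dilution curve, keeping portions of the same sample on one plate. Then work out, for every material and protein:

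Recovery (%) = 100 × concentration with absorbent / control concentration.

Next, try gauze and wipes at matching positions on the left and right sides of the same fish, and compare C5. On live salmon, mucus soaked up with wipes gives less C5 signal than mucus scraped or wiped off. The methods differ in volume, skin damage and the fraction they collect, so changing the fabric alone may not make up the difference.

If one material gives high, consistent recovery for both proteins, use it alone. If none does, take two collections and never combine the filtrates. Specific IgM reads higher at the tail than the trunk, so give each material one body site and keep to it.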